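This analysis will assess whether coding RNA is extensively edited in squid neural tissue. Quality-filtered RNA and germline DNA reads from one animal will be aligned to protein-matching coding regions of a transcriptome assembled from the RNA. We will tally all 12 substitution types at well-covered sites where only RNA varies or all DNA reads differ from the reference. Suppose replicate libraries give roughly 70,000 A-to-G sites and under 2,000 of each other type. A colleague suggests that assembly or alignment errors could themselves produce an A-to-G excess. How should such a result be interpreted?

The other eleven substitution types provide the estimate of background. Misassembly, collapsed paralogues and misaligned reads can all create mismatches, and these can recur across replicate libraries. To explain the result, however, they would have to strongly favour A in DNA and G in RNA on the coding strand. Assemblers and aligners have no such preference. Differences between paralogues or alleles favour transitions, but they would raise G-to-A, C-to-T and T-to-C counts to broadly similar levels. Each of these is below 2,000, leaving A-to-G in excess by at least 35-fold.

An RNA-derived reference does have one directional feature: at heavily edited positions, the assembly will carry G while every DNA read carries A. The tally includes these sites, and scoring substitutions from DNA to RNA classifies them correctly.

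Adenosine deamination by ADAR enzymes predicts exactly this asymmetry, because inosine is read as guanosine. Taking the largest other class as a rough guide, up to about 2,000 of the 70,000 calls, or 3%, may be false. We will report that estimate alongside the editing level at each site and the fraction of sites that change an amino acid.

The result will be interpreted as extensive A-to-I editing of coding RNA in this animal's neural tissue, with roughly 68,000 genuine sites.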